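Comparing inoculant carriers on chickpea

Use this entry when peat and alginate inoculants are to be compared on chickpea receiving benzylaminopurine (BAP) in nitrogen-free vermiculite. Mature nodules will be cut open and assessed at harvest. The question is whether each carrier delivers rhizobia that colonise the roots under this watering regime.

1. Include BAP pots without inoculant. BAP alone produces uninfected pseudonodules that mature to pink (a visual finding, still unquantified), so a failed carrier could look successful.
2. Section structures from every group, including pink ones, and stain with 0.05% toluidine blue, pH 4.4. This separates large, dark purple infected cells from the smaller, internally unstained cells of pseudonodules.
3. When unsure, inoculate sterile-grown chickpea with isolates from surface-sterilised structures, because bacteria from pseudonodules fail to nodulate.
4. Credit a carrier on the strength of infected sections, never on colour alone.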